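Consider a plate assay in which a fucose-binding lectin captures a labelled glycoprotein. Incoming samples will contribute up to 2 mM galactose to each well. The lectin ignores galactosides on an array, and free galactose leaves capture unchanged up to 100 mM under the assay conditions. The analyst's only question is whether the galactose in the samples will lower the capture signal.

Start with what generates the signal: reporter occupying lectin sites. At free reporter concentration R, with dissociation constant Kr, occupancy is R/(R + Kr). A competitor at concentration S, with constant Ki at those sites, changes this to R/[R + Kr(1 + S/Ki)].

Independent pockets appear nowhere in that expression. One that buries the anomeric hydroxyl escapes arrays too, which matters when claiming that a sugar binds nowhere.

Here, however, the question concerns only reporter capture. Competition increases with S, and 100 mM had no effect, so 2 mM will not interfere. Run the samples as usual.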